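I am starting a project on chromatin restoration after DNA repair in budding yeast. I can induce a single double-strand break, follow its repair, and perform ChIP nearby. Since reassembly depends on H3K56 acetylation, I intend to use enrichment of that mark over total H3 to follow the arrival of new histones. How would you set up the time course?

Build it around sirtuin inhibition. These enzymes seem to remove the deposited mark so rapidly, even in checkpoint-activated cells, that your enrichment would otherwise barely change.

1. Prepare cultures with and without 25 mM nicotinamide, added before reassembly and maintained thereafter.
2. Collect an uncut baseline, then sample at short intervals as each culture repairs. The increase does not last, even under inhibition.
3. Calculate H3K56ac percent input over H3 percent input near the break and at an intact locus.
4. Read a temporary, local, inhibitor-dependent increase over baseline as support for deposition.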